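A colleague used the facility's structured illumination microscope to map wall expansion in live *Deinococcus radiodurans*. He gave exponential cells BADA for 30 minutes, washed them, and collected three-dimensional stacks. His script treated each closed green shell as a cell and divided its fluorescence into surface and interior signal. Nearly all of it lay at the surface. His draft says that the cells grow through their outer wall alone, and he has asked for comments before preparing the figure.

Most people would first increase the exposure or refine the reconstruction to look for interior detail. Better optics cannot supply missing label, however. Under these conditions, BADA leaves the septa of this species essentially unlabeled even while they grow. His conclusion does not follow, and some shells probably enclose two sisters.

The reason for the dark septa is unknown, and the evidence is limited enough that faint labeling remains possible. He should confirm the pattern and then use it as a landmark.

1. Label exponential cells at 30 °C with about 30 µM BADA for 15 minutes. Add 15 µM Nile Red for 15 more minutes, then wash.
2. Image a sample at once. Inspect the channels separately for green outer walls and red-only septa, and define cells by their membranes.
3. Incubate the rest for one measured doubling, roughly 130 minutes in rich medium, and image a fresh sample. Repeated two-laser exposure can arrest growth.
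4. At both times, select about 40–50 newly separated, symmetric pairs without new ingrowth, across independent cultures. Starting cells should have fully labeled outer walls.
5. Initially, measure one cell's green wall and red-only septum. Afterward, measure the green and red-only stretches around the outside of a daughter pair, which now include the old septum. Leave out the newly built septum.
6. Fit ellipses to the membrane outlines. With semi-axes a and b, integrate √(a²sin²t + b²cos²t) over each arc's parametric angle t. Green length is the perimeter minus the unlabeled arcs.
7. Compare each length between times with a Mann–Whitney test.

An increase in green length indicates peripheral expansion, while an increase in red-only length indicates expansion of septum-derived wall. He should expect both. The interpretation holds only if labeled cultures double normally and incorporated BADA remains in place.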